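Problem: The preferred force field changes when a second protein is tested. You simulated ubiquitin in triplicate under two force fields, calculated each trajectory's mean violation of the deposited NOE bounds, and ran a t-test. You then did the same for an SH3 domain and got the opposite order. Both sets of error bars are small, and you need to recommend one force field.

Likely cause: Replicate error bars omit variation between proteins, which can exceed the force-field effect. Separate scoring also inflates violations when trajectories explore different conformations, since NOEs reflect the whole ensemble.

Remedy:

1. Merge equal-length replicates for every restraint using R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with that exponent. Choose p = 3 for windows up to about the tumbling time and p = 6 for much longer ones.
2. Average max(0, R − upper bound) over all restraints, including satisfied ones. Apply pseudoatom corrections once.
3. Examine the worst violations. If they share a residue, check its assignments, because one error can tilt the comparison. Make justified corrections for both force fields and report both versions.
4. Extend to dozens of diverse, ligand-free monomers, adding metrics such as J-couplings, hydrogen bonds and radius of gyration.
5. Fit mixed-effects models with force field fixed and protein random, nesting replicates for per-run metrics. Compare maximum-likelihood fits with and without force field by a likelihood-ratio test, controlling the false discovery rate across comparisons.
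6. Drop each protein and replicate in turn. If the order flips or metrics conflict, report effect sizes without declaring a winner.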